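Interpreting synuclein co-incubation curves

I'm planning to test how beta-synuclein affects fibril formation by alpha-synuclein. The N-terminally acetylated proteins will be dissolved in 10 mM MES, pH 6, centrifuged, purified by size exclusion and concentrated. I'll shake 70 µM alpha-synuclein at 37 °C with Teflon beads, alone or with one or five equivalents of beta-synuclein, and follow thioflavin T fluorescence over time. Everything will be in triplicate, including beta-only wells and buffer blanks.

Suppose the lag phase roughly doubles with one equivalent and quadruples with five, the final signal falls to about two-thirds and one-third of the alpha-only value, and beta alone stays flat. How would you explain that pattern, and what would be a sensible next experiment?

The pattern suggests that beta-synuclein inhibits alpha-synuclein fibril formation in a dose-dependent way, without forming thioflavin-positive fibrils itself.

Could it merely be dimming the dye? Brightness depends on fibril structure and dye access, so one-third of the signal need not mean one-third of the fibril mass. But scaling down a curve leaves its lag unchanged when each trace is normalised to its own plateau. A threefold loss of brightness would not plausibly quadruple the lag of a steep, sigmoidal reaction. The delay is independent evidence of slower assembly.

Inhibition therefore holds, with the lower plateaus suggesting, though not quantifying, a reduced yield. Beta-synuclein could be interfering with nucleation, competing for surfaces, or slowing growth at fibril ends. Next, add preformed alpha-synuclein seeds to monomer with and without beta-synuclein, without shaking. At high seed levels, a reduced initial rate would point to inhibited elongation, while an unchanged rate would point to nucleation or fibril multiplication. Pellet the endpoints and measure the remaining soluble alpha-synuclein to put a number on yield.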